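Why might a measurement slow the thing being measured? To follow metal export, microbiologists load bacteria with an isotope and then add unlabelled metal. Too much overloads the cells and can slow isotope loss, possibly by inhibiting them or diluting the tracer. Anything added to a working system may become a treatment.

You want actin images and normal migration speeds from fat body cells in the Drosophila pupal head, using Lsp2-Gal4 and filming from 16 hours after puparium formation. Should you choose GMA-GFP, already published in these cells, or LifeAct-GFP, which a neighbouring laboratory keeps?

Either way, the label touches what drives the movement, so it may shift the baseline.

| Bacteria | Pupa |
|---|---|
| Added metal | Actin reporter |
| Export machinery | Contractile actin |
| Slower isotope loss | Possibly slower migration |

You risk understating normal speed. For bacteria the remedy is a lower dose, but here it is a choice of reporter, which analogy cannot make for you.

Choose LifeAct-GFP, which has no significant effect on speed here. Utrophin-GFP slows cells and produces abnormal bundles. GMA-GFP also shifts speed, apparently downwards, with no such warning, so good images and previous use prove little. Check your own stock by tracking nuclear mCherry with and without LifeAct-GFP, starting with 20 pupae each and matching region and frame interval.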